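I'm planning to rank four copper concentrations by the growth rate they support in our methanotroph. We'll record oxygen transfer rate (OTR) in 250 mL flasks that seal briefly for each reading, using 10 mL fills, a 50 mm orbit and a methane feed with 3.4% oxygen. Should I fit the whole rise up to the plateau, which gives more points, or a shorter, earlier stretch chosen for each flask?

The longer fit is valid only if supply keeps up until the curve goes flat, and your supply comes from a thin stock. When the amount in stock is also what pushes material towards the consumer, growing consumption erodes that push just as more is needed.

Your stock is the oxygen above the liquid. It can lose up to a tenth during a closure, and it drifts down as respiration increases. This is probably one reason why such cultures slow well before they level off. Fitting the whole rise would underestimate the growth rates, by amounts that could differ between treatments, and might hide a real benefit of copper.

Take the shorter stretch. In oxygen-poor gas, the OTR bends into its plateau over hours, without the abrupt corner familiar from air, so much of the rising curve is no longer exponential. For each flask, plot ln(OTR) against time and fit only the linear part. Then drop the last few points and refit. If the slope increases appreciably, your window still includes the shoulder, so move its end earlier until the slope holds steady.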